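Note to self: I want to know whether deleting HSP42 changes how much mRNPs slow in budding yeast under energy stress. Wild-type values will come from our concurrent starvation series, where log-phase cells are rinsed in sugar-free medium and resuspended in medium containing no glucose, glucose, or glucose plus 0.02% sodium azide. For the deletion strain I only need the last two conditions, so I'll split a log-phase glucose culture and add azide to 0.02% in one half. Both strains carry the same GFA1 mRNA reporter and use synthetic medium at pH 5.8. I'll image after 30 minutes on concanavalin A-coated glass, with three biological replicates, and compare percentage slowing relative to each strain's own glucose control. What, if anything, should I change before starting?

Both strains start in log phase in glucose, but their paths separate at the first handling step. The wild type leaves its old medium, passes through a sugar-free rinse and lands in fresh medium. The deletion strain stays in the medium it has been growing in, and the azide is added to that.

The rinse briefly withdraws glucose, which can disturb translation and cytoplasmic mobility. Thirty minutes back in glucose should reverse much of that, and each strain has its own control, although recovery could be less complete with azide present. That alone would be a modest worry.

The larger one is where the azide goes. It enters cells mainly as uncharged hydrazoic acid, with a pKa near 4.7, so the effective dose depends on external pH. At pH 5.8, roughly seven percent is in that form, whereas at pH 4.7 it is half. Growing yeast acidify ordinary synthetic medium, so unless yours is well buffered, 5.8 describes the bottle and the freshly resuspended wild type, but probably not the deletion culture. The same 0.02% could then deliver several times more permeant acid to the mutant.

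Once inside, that acid releases a proton as well as inhibiting respiration, and both acidification and energy loss can slow mRNPs. Dividing by the glucose control would not remove this difference, because the control contains no azide. You could see greater slowing in the mutant and credit it to HSP42, and three replicates would simply repeat the bias.

The later steps look sound. The reporter, coating and imaging time are shared, so they give little reason to expect a false strain difference. Omitting the no-glucose condition also costs nothing for this comparison.

Put the deletion strain through the same sugar-free rinse as the wild type, then resuspend it in the same batch of fresh pH 5.8 glucose medium, with or without azide, on the same days. As one check, measure the medium's pH at 30 minutes for both strains. I am confident this change is worth making, though the size of the bias it prevents is uncertain.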